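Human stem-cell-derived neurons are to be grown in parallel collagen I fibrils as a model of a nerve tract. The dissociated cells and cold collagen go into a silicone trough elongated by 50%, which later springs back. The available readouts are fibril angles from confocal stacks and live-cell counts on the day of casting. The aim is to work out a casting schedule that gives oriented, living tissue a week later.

Start with what produces the angles. A trough returning from length 1.5L to L shortens its contents by a third. What follows depends on their state.

Before fibrils exist, there is almost nothing to orient. Once short fibrils float in liquid, they can apparently turn perpendicular to the shortening and guide later assembly. After they have joined into a solid network, they buckle, and probably transmit the load to the cells.

Now consider the counts. A live stain reports a cell's present condition, so it misses injuries that kill slowly. Rounded neurons compressed in set gel can pass at two hours and be mostly dead by day 3.

It follows that identical strains can have opposite outcomes, and that release belongs at the first appearance of fibrils. Hold for about five minutes at room temperature, checking this interval with labelled collagen, then release and incubate for 30 minutes at 37 °C.

Delayed death is known only qualitatively, in embryonic hippocampal neurons. Count your human cells on day 3 or later against unstretched gels.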